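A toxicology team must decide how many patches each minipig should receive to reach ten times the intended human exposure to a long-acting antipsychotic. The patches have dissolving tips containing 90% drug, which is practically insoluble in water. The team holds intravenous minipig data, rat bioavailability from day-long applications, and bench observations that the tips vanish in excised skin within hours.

**1. Can rat bioavailability set the patch count?**

No. Living minipig skin may take days to free these tips from the backing, even though wet excised skin does so quickly. After a single day, almost the entire dose might be discarded with the patches. Barely exposed animals could then make the drug look safe.

**2. What has to be settled first, and how?**

The team must determine wear time on live minipigs. It should test the finished patch and dressing for one day, two days and longer, inspect the needles, assay leftover drug and track plasma after removal. It should adopt the earliest tolerated removal at which needles have disappeared, leftovers no longer decline and exposure is sustained. Two days is only a thinly supported first guess.

**3. How does the count follow?**

At that wear, calculate F as the dose-normalized area under the plasma curve (AUC) for the patch divided by its intravenous counterpart. Assuming linear kinetics, patch count = target AUC × clearance / (F × load per patch). Round up and confirm exposure, because animals can differ widely.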